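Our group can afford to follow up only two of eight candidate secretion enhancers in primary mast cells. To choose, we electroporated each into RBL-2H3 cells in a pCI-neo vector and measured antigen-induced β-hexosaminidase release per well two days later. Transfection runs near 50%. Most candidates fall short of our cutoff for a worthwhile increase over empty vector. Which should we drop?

Dropping everything below the cutoff risks discarding real enhancers, because untransfected cells secrete too. With expressing fraction f and true increase Δ, wells show fΔ, here only half. Raise f before choosing. Repeat with doubled cell numbers, giving every construct and the empty vector 0.6 mg/ml G418 from 24 to 48 hours after electroporation. With these resistance plasmids, f can approach 0.9 that quickly. Wash, assay equal viable numbers alongside a known enhancer, and then apply the cutoff. Independent confirmation is lacking, so verify enrichment with EGFP in the same vector.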